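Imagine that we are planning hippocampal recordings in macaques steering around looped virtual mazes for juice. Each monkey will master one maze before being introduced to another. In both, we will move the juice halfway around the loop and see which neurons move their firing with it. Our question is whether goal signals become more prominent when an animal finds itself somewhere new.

It is tempting to subtract the old maze's result from the new one's. Yet the new maze also comes later in the animal's education. In head-fixed mice, on one tactile-belt system at least, CA1 fields favour the reward on a second belt, and they favour it about as strongly after days of training there. Even mouse labs differ on this, so for monkeys it gives us something to test.

Begin by logging each animal's maze order. Record equal blocks before and after the juice moves, and measure each field's displacement. Set boundaries in advance for fields that stay near their old location, fields that travel with the juice and those in between. Give all three fractions per monkey, and count the neurons missing a field in either block.

Next, run that measurement in the mastered maze and in a new maze the following day. If little changes, use your own baseline and assume no goal bias.

If goal following clearly rises, you need controls. Vary which maze animals learn first, so that scenery is separated from order. Retest control animals in the original maze, since another day and another juice move might matter in themselves.

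Now comes the decisive step. Have other animals complete about as many fixed-reward circuits in the second maze as in the first, and only then test them. Both mazes are now familiar. If the bias has faded, familiarise animals before future maze comparisons. If it remains, novelty alone cannot account for it, although you have not separated coming second from having more total practice.

Monkeys are few, and each has only one first maze. We will therefore assign orders before training starts, reserve animals for the test after matched training, and analyse first and second mazes separately.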